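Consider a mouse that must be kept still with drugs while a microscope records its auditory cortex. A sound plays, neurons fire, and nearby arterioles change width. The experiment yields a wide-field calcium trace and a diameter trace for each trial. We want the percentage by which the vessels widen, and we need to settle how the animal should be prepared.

Roughly, dilation = neuronal drive × vascular responsiveness, capped by the room left to widen. Calcium reports only the first factor. Chlorprothixene can push the second towards zero, so dilation vanishes while calcium looks normal. Isoflurane above about 1.5% reportedly blunts dilation too, probably by using up that room beforehand.

To protect both, omit chlorprothixene and maintain about 1% isoflurane, which delays the response but preserves or enhances it. Locate the late peak and calculate 100 × (peak − baseline) / baseline. Since laboratories report differing outcomes, verify that control dilation clearly exceeds silent-trial variation.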